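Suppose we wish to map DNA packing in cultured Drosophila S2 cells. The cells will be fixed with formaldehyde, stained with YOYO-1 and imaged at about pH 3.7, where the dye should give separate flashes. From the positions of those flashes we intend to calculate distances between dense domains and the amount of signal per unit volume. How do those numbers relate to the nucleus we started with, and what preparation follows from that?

The usual approach is to swap the cells into acid and treat the coordinates as the original structure. Its flaw is that each flash reports where DNA lies after the swap, and fixation does not guarantee that it stayed put.

Let f be the fraction of nuclear volume remaining. With DNA content unchanged, measured density equals original density divided by f. If we assume equal contraction everywhere and in every direction, distances are multiplied by the cube root of f.

For formaldehyde-fixed human cells in water at pH 3.6, f reaches about 0.6 within ten minutes. Density is then about 1.7 times too high and, under our assumption, distances are about 16% short. Because uniformity is only assumed, rescaling cannot be trusted to recover fine structure. We should instead keep f close to 1, and slow acidification gives much less distortion. This leads to the procedure.

1. Stain fixed, permeabilized, RNase-treated cells in 12 nM YOYO-1 for 45–60 minutes, and wash.
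2. Seal them in fresh PBS containing 10% (w/v) glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Aged buffer is already acidic and defeats the purpose.
3. Allow three to five hours, monitoring a parallel sample as its pH approaches 3.7.
4. Excite near 490 nm at 1–2 kW/cm² and collect isolated flashes, usually once fluorescence is down to about a fifth. Expect more localizations than in direct acid, a gain that oxygen removal could explain.

The preservation is known for HeLa at confocal resolution, so f must be measured for fly cells. Give 10 µM EdU for 12 minutes, fix, and attach a spectrally separate dye. Take 3D confocal stacks of the same nuclei in plain PBS and after acidification. Their volume ratio gives f, and nearest-neighbor focus spacing reports internal movement. About a tenth fewer foci will probably be detected, inflating spacing, so a small rise does not prove swelling and may mask contraction.

Use the slow preparation, and report f beside the packing measurements.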